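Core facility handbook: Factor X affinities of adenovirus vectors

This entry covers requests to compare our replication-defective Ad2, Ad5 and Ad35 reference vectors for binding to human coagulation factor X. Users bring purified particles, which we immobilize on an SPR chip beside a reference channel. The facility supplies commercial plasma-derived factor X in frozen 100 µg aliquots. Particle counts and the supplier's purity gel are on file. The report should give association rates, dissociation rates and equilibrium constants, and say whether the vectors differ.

1. **Treat all the factor X with GGACK at a final 125 µM for 30 minutes on ice.** This is the critical step. Simply thawed material may contain active factor Xa, which interferes with only certain adenovirus types, so good curves on one vector cannot clear an aliquot for the rest. GGACK permanently blocks the protease without affecting the hexon-binding Gla domain. Purity gels can overlook Xa, and sizing columns resolve it poorly.
2. **Dialyze protein and vectors separately at 4°C.** Use 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂, pH 7.4. This clears unreacted inhibitor and matches the buffers at near-physiological cation levels.
3. **Check the recovered protein.** A chromogenic Xa assay confirms inhibition. Dialysis changes the volume, so also read A280, where 1.16 over 1 cm means 1 mg/mL (17 µM).
4. **Prepare running buffer.** Fresh dialysis buffer receives 0.1% bovine serum albumin and 0.05% polysorbate 20 to limit sticking.
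5. **Make at least four dilutions and repeat one.** Bracket each KD using a pilot, since values can be subnanomolar.
6. **Immobilize about 300–5,000 response units and inject at 50 µL/min.** The lightest workable loading limits mass transport effects. Prolong one dissociation to define slow off-rates.
7. **Regenerate for two minutes and re-equilibrate for one.** Running buffer with 3 mM EDTA replacing calcium and magnesium releases the calcium-dependent complex.
8. **Subtract references and blanks, then fit globally to a 1:1 model.** Issue KD = koff/kon only for good fits. Investigate drift or changing repeat responses, including aggregation as a possible cause.

Step 1 rests on bench experience, and the error's mechanism, size and direction remain unestablished. To assess it, compare treated and mock-treated protein on unused surfaces of every vector, because proteolysis cannot be undone. Omit the inhibitor only when the stock is demonstrably Xa-free or the user is studying Xa activity.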